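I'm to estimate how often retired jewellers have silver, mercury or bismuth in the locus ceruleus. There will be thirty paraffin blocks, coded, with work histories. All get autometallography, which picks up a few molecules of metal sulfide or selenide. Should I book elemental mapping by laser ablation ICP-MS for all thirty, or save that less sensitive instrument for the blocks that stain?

The cheaper route lets a test for particular compounds decide whether an element is there at all. Such tests read zero whenever the target lacks the feature they recognise. I remember this from the sugar chain heparan sulfate: antithrombin binds only some of its 3-O-sulfated motifs, so binding can vanish while most of that modification remains. My stain could likewise pass over organically bound metal, and I'd report too low a prevalence.

So I'll map all thirty on adjacent sections, scoring without seeing the stains. In this nucleus, roughly half or more of stain-negative cases show metal, mostly silver, probably because form outweighs detection limit. That evidence is thin, and jewellers may differ. Mapping can't be the gatekeeper either, since it misses sparse deposits.

Silver will be a tempting explanation for any grains in these donors, but a map only makes it a candidate. I'll pretreat another section with potassium cyanide, following our safety procedure, then stain it. Lost grains would support silver, and surviving grains mercury or bismuth.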